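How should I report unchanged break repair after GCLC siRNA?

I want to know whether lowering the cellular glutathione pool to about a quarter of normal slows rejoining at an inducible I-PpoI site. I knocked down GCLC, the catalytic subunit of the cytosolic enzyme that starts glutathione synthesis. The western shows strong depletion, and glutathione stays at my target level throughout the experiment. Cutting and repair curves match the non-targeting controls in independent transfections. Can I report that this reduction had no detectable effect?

Yes, you can. Whole-cell validation becomes misleading when a protein works on chromatin at the break, where a few surviving molecules might gather and do the job. GCLC contributes to glutathione synthesis in the cytosol, and your question concerns the size of the cellular pool. You measured that pool throughout repair, so you have validated the relevant change. ChIP for GCLC beside the cut would add nothing.

Analyze the curves as usual. Normalize the signal across the site to an uncut reference locus and then to the uninduced sample, giving the intact fraction F. If F0 is that fraction at the end of induction, recovery at each later time is (F - F0) / (1 - F0). Calculate the knockdown-minus-control difference within each independent experiment, and report its mean and confidence interval so readers can see how much slowing the data exclude.

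Show the glutathione measurements beside the repair curves. You can then state that reducing cellular glutathione to about a quarter of normal did not detectably slow rejoining at this site under your conditions.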